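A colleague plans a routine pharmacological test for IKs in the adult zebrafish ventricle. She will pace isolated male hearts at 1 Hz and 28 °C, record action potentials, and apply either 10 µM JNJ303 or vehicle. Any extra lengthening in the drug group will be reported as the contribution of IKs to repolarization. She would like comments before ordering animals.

The design measures prolongation well, but cannot attribute it. JNJ303 lengthens these action potentials at a concentration that leaves expressed zebrafish Kv7.1/KCNE1 almost unblocked, and vehicle controls cannot expose that mismatch. An unidentified target is probably responsible, although native channels with little KCNE1 have not been excluded.

I recommend 100 µM chromanol 293B instead. She should first give 10 µM E4031 for 30 minutes to block IKr, record a new baseline, and maintain E4031 while adding chromanol. Recordings at 10, 20 and 30 minutes need matching E4031-only and chromanol-only hearts.

Three findings should then be sought. Percentage prolongation at 80% repolarization should be larger with E4031. The delay should fall mainly between 25% and 80% repolarization, unlike JNJ303's early delay. The concentration used should also block zebrafish channels in voltage-clamped oocytes.

Chromanol's modest effect roughly doubles under E4031, but this lacks firm statistical backing, and a missing response would not show that IKs is absent. She should proceed with the revised design, claiming IKs if all three findings agree and only prolongation otherwise.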